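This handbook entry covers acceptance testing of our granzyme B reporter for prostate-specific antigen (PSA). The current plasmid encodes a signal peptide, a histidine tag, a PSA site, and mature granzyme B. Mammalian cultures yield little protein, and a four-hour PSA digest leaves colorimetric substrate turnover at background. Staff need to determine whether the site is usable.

This construct has no acidic segment ahead of its cleavage site. Although foreign to granzyme B, trypsinogen's enterokinase-cleavable propeptide can improve expression and make the difference between undetectable and useful activity.

1. Build signal peptide, acidic propeptide, PSA site, and mature enzyme, in that order, so cleavage frees the exact mature N-terminus. Move the tag to the C-terminus, since it might interfere upstream.
2. Compare identically tagged versions with and without the segment, because evidence for its benefit is narrow and confounded by tagging. Log yield and activity per milligram separately, since a drop in both implicates the scaffold.
3. Follow samples with and without PSA to a plateau, because granzyme B can need about a day.
4. Divide activated Vmax by untreated Vmax to account for background. Expect a few tens from a working reporter.
5. Immunoblot and sequence the N-terminus to verify propeptide removal and cut position.
6. Screen sample proteases and exclude material containing enterokinase, which also activates the reporter. Check serum separately, because its inhibitors can block PSA.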